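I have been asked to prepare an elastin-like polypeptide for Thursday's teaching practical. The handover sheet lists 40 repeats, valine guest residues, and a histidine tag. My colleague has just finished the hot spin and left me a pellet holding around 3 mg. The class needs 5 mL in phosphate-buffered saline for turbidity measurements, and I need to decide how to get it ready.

An ELP does not always come apart at the temperature where it came together. When the gap is wide, aggregates survive chilling and leave with the debris in the cold spin. I would expect that risk with a leucine construct of around 20 repeats, particularly above roughly 0.4 mg/mL. For one of those, I would keep the warm step short and bath sonicate on ice before spinning.

My target works out to 0.6 mg/mL, but concentration alone does not decide this. The sheet says valine and 40 repeats. Valine is less hydrophobic than leucine, and this kind of chain redissolves on cooling at the concentration I need. I have no reason to add sonication or dilute further.

I will add 5 mL of ice-cold buffer, mix gently until the pellet is gone, spin cold, and save the supernatant for the class. Since labs do not all see the same behavior, I will keep any residue until a gel confirms that my protein is in the liquid.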